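Dear colleague,

It's easy to take reproducible staining for faithful staining. MitoTracker Red, however, can make plant mitochondria appear longer than genetic markers do, possibly by changing membrane voltage or binding indiscriminately. Repeating the stain merely repeats the error.

Likewise, pipettes used to find connections between neurons can detect far fewer than imaging does, even in clean recordings. Nucleotides spilling from their tips possibly quiet the synapses beforehand. Both tools seem to disturb what they touch.

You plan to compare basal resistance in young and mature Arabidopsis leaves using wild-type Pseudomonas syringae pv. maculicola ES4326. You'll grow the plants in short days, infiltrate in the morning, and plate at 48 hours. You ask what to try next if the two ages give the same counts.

Your bacterium is the pipette, and the coronatine it makes could be the spill. By weakening defenses it might hide an age difference, just as real connections go uncounted, and you would abandon a sound idea.

Its relative DC3000 can grow equally at both ages, while a coronatine-deficient mutant grows more in young leaves, probably because salicylic acid defenses escape suppression. Experience varies among labs, and for ES4326 this is only my suspicion.

So change what the probe carries. Obtain an existing coronatine-deficient ES4326 strain and infiltrate it alongside its parent, starting at OD600 0.0002. Confirm equal initial counts, collect eight samples per age and strain, and run three experiments. Test whether the age gap depends on strain before you call resistance equal.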